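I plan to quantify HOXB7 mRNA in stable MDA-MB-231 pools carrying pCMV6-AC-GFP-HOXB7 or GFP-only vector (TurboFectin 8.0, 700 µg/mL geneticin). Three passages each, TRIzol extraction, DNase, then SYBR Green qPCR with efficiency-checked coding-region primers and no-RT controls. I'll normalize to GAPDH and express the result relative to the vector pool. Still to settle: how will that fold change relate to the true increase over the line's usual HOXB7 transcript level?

The fold change should approximate the increase in total HOXB7 mRNA over the line's usual level. Coding-region primers amplify both endogenous and HOXB7-GFP transcripts, while the vector pool supplies the endogenous baseline.

This would fail if making the vector pool had itself shifted HOXB7 substantially, since halving the baseline would double the apparent increase. However, neither GFP nor geneticin selection is expected to regulate HOXB7 specifically, and a pool averages over many integration sites, diluting the quirks of individual clones. Any small drift should be minor beside the many-fold increase typical of CMV-driven expression. Both pools also share the selection, so a general effect on GAPDH largely cancels. Integrated cDNA could amplify with these primers, but DNase and the no-RT controls cover that.

The straightforward reading holds. Calculate the efficiency-corrected, GAPDH-normalized ratio for each passage and report the geometric mean and spread. It is a reasonable estimate of total HOXB7 transcript relative to the usual level, averaged across the pool, with a value of 20, for example, meaning roughly twenty times baseline.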